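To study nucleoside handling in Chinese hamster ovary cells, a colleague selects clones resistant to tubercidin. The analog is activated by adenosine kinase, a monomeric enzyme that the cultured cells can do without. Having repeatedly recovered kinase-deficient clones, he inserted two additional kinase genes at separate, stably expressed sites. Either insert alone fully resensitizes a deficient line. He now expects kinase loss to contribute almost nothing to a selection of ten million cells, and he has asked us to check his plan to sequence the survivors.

Resistant clones arise when a cell acquires a heritable change that stops it from importing, activating or responding to the analog. Kinase loss is common because many different mutations destroy an enzyme.

Added genes can fail to hide such mutations when a drug activates an oligomer, whose faulty subunits can lock good ones into inactive complexes. Adenosine kinase acts as a single polypeptide, however, and either insert supplies enough activity. Losing one copy leaves the cell sensitive, so his expectation is reasonable.

He can calculate the background as cells selected times the product of the loss frequencies. Even allowing a generous 10⁻⁴ each for the native activity and the two inserts, independent losses would give 10⁷ × 10⁻¹² = 10⁻⁵ clones.

He should select from independent cultures alongside the parent, correct the counts for plating efficiency, and retest surviving clones. He can then sequence them against the starting line, confirm that the inserts remain intact, and follow up genes altered repeatedly. The plan can go ahead as written.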